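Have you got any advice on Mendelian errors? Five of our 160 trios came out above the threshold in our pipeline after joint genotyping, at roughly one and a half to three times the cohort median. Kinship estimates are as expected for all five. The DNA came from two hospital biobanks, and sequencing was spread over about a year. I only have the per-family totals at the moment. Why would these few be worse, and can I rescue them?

Most likely one member of each trio has weaker data, and you can probably rescue most of them. With normal kinship, such a modest excess argues against swaps or wrong parentage. In order, I'd consider:

1. Low or uneven coverage, often from degraded DNA, makes heterozygotes look homozygous. Compare depth, duplication and insert size across the 15 samples. Require genotype quality of at least 20 and depth of at least 10 in all three members, and top up thin samples.
2. Contamination of a few percent adds false heterozygotes without upsetting kinship. Run VerifyBamID2, and replace samples above about 2 to 3%.
3. Batch differences matter, especially if relatives were processed separately. Plot errors by biobank and sequencing date, and reprocess any pipeline mismatches.
4. A large deletion or uniparental disomy concentrates errors on one chromosome. Confirm with depth and allele balance, then mask the region and follow it up.

The quickest way to separate these is PLINK's --mendel on your existing VCF, which lists errors by individual and site. See whether they cluster, then refilter all 160 trios identically and compare errors per genotyped site, since raw totals also vary with ancestry.

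Keep families that rejoin the main distribution. For any that remain high, resequence just the offending sample, ideally from a fresh extraction.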